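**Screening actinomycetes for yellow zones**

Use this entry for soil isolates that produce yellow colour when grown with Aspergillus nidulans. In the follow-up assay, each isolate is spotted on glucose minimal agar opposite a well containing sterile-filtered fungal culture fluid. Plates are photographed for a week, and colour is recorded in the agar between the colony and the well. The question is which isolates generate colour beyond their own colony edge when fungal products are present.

A hurried reading would credit every yellow zone to an interaction, although many actinomycetes release pigment unaided and culture fluid can darken by itself. Ordinary controls resolve both possibilities.

A different difficulty arises when living fungus must respond to a diffusing signal. Nutrient agar then produces dense mycelium that may barely colour, possibly because each cell receives too little inducer, and the remedy is to confine food to small plugs. These plates contain only filtered fungal fluid, so no mycelium can build up. Use uniform minimal agar as normal.

1. Pour equal volumes of one batch of agar on a level bench, because depth affects both diffusion and apparent colour.
2. Cut one well per plate and add a fixed volume of filtrate. Use a single preparation throughout so that all isolates meet the same material.
3. Spot a standardised bacterial inoculum at a fixed distance from the well, so that zones can be compared fairly.
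4. For each isolate, prepare a matching plate with uninoculated fungal medium in the well. This reveals pigment that the bacterium makes without fungal products.
5. Prepare filtrate plates without bacteria. These reveal spontaneous colour changes and confirm that the filtrate is sterile.
6. Incubate at 30°C for seven days, photographing daily against a white background with fixed settings. Automatic colour correction can disguise a pale zone.
7. Measure yellowness at the same position between colony and well on every plate. Subtract the starting value, and shortlist isolates whose increase exceeds those of the two controls combined, since two background colours can add together.
8. Repeat with fresh cultures, then examine extracts of reproducible zones and controls by LC-MS, because colour alone does not identify a compound.

Report positives as colour formation that depends on the isolate and fungal filtrate together. Whether the bacterium converts a fungal compound or makes its own pigment requires further work.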